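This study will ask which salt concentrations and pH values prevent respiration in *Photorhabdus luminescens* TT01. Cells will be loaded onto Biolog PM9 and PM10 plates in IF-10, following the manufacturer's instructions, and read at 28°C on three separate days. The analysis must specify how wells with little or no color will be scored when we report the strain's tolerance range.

We will compare each well's curve with those at low salt or near-neutral pH, scoring repeatable loss of color as reduced tolerance. Negative wells can mislead when *Photorhabdus* is tested on nutrient plates in IF-0a, where it grows and respires poorly. This study uses osmolyte and pH plates in IF-10, which work for this organism without supplements, so no change of fluid is needed. We will follow the standard protocol and report, for each series, the most extreme condition that supports respiration on all three days.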